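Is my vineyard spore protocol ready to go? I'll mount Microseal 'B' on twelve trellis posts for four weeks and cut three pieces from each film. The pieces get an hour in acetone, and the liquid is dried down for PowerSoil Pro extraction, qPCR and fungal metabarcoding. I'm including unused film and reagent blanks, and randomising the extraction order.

Best answer: You collect on one material but extract from another, and nothing tests the passage between them. Blanks can't do that job in any workflow, since they look just as good when the whole sample goes missing.

For you, that passage runs from film to acetone residue, and it can leave no amplifiable fungal DNA. Ethanol can fail too, and the explanation is still open. You risk 36 vineyard samples that resemble your blanks.

So make one change first, and beat the film pieces themselves. With an adhesive that stays put, as yours does, the yield is about what those spores would give without any film. Bend each 3 × 1 cm piece so that only its edges touch, and put it in the bead tube with 800 µL of lysis buffer. Give it three 45-second runs at 4.5 m/s, twice over, with ice after each set. Add film spiked with spores and dried overnight, which should roughly match an equal aliquot extracted alone.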